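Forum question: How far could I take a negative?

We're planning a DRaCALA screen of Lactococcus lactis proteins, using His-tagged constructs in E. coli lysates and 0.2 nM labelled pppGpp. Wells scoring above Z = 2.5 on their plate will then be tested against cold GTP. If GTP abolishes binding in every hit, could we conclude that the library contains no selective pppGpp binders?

Best answer: Notice that only the survivors of your first filter get the informative test. When a filter disfavours one class, its survivors make that class look absent. Immunologists meet this when sorting mutated B cells by the marker GL7. One mutated population lacks it, probably having lost it while maturing, and sequencing the retained cells cannot reveal the omission.

Your counterpart is a selective binder sitting just under 2.5, probably obscured by GTP-binding proteins that add background and spread. You could say that your hits also appear to bind GTP, but you couldn't extend that to the library.

Put cold GTP into the search itself. Run every lysate once without competitor and once with 100 µM GTP, calculate Z separately for each plate and condition, and follow up anything above 2.5 in either. Wells that emerge only with GTP are candidate selective binders, to be confirmed with purified protein. The evidence for extra finds is thin, so there may be none, but your present design would never retest them.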